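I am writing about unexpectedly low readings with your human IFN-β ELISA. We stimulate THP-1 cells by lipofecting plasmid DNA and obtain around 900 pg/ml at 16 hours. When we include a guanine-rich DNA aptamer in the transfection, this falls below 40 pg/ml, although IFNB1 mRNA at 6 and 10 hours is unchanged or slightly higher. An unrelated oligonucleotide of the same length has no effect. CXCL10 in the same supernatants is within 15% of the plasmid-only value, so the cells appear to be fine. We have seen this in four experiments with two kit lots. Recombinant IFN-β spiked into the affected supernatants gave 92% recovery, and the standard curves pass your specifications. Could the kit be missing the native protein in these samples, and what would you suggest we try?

It is possible, but more likely these supernatants really contain less IFN-β because the aptamer is suppressing translation. Your 92% recovery argues against general assay interference, although a freshly added recombinant spike could miss slow binding or masking specific to the native, glycosylated protein.

Normal CXCL10 does not show that the cells are fine. In THP-1 cells, lipofected guanine-rich DNA can sharply reduce global translation and viability, nearly abolishing IFN-β secretion without lowering its mRNA, while CXCL10 continues to be translated. The mechanism is unknown, and your aptamer needs testing directly.

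We suggest the following, starting with the first two:

1. Check viability and protein synthesis. At about six hours, pulse with 1 µg/ml puromycin for ten minutes, immunoblot for puromycin and compare against total protein staining. Include untreated cells, plasmid alone, and plasmid plus an equal mass of a variant with thymines replacing the guanine runs. A weaker smear with the aptamer indicates global shutdown. To confirm selective escape, run polysome profiles at about eight hours with RT-qPCR across the fractions, looking for IFNB1 shifting lighter and CXCL10 heavier.
2. Test masking of the native protein. Add aptamer at your working concentration, with and without lipid, to cell-free plasmid-only supernatant. Assay immediately and after 16 hours at 37°C, alongside buffer and unrelated oligonucleotide controls. A selective fall indicates interference. Also incubate a 1:1 mix of affected and plasmid-only supernatants, which should read about 470 pg/ml. Much less suggests masking or degradation.
3. Measure IFN-β independently. Use a type I interferon reporter line such as HEK-Blue IFN-α/β, with a neutralising IFN-β antibody to confirm specificity. Include recombinant IFN-β plus aptamer, in case the aptamer also blocks activity. Preserved activity means our kit is under-reading, whereas low activity with normal controls supports a real loss.
4. If the loss is real, compare lysates and supernatants at 6, 10 and 16 hours, checking spike recovery in your lysis buffer and using brefeldin A as a positive control for retention. Accumulation in the cells points to blocked secretion, while low levels in both suggest reduced translation or faster degradation.

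If you do find masking, try nuclease pretreatment, bearing in mind that quadruplexes and modified backbones can resist digestion, or an ELISA with a different antibody pair. Please also send us those results and both lot numbers so that we can investigate.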